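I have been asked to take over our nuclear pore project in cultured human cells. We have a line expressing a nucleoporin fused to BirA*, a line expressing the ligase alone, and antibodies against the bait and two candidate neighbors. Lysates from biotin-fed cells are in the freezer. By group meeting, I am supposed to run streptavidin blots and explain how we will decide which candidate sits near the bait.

I need to settle what a dark band means before I see one. Roughly, signal ≈ amount near the ligase × proximity factor × ability to accept biotin. If I simply choose the darker candidate, I may choose the better acceptor and discard the closer protein. Even the bait can stay pale. Dictyostelium γ-tubulin takes up little biotin while its ligase fusion marks nearby scaffolds heavily. That knowledge is qualitative and comes from one organism, so I have to check my own proteins.

1. I will look up whether any nearby ligase has labeled each of the three well. For a known poor acceptor, I will expect little signal wherever it sits. Otherwise, I will provisionally expect the fusion to dominate.

2. I will run the ligase-only lysate alongside to identify nonspecific labeling and naturally biotinylated carboxylases.

3. I will slice one broad blot into strips, develop one with streptavidin and the others with our antibodies, and line them up again. An antibody band with no streptavidin match means that the protein is present but not detectably labeled.

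4. If the fusion is pale, I will ask whether it reaches the pores and labels other proteins above background. If so, I will keep it. If nothing is labeled, I will check expression, ligase activity and biotin supply.

5. If a candidate is faint, absent or hidden under the fusion band, I will make it the bait. This step is the most likely to change my conclusion, so I should request both cDNAs now.

6. I will interpret the two directions together. Strong, specific labeling either way supports proximity. A candidate that marks our nucleoporin well, but barely marks itself or its endogenous copy, probably accepts biotin poorly. Good self-labeling would make me consider tag position or abundance. Two blanks would settle nothing.

My slides will make no claims about distance, affinity or direct binding based on intensity.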